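How often does a mutation do only what it was built for? I've been reading about a bacterial RNA switch in which flipping base pairs in a transcription-stopping hairpin should destroy only a rival fold, locking the gene off. A few flips can spoil the hairpin too, for unknown reasons, and leave the gene on.

Likewise, restoring a missing sugar on HIV's envelope is meant to block antibodies against the bare patch. It also blocks antibodies to a neighbouring site, so the patch gets credit for both. Each change has a second casualty.

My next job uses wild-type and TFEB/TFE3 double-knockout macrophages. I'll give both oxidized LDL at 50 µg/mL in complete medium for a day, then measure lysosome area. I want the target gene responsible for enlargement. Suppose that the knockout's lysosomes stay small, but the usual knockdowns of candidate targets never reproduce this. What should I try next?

I'd be assuming that a broad deletion removed only the response, when processes that share machinery often fail together. My second casualty could be getting the particles inside. Then I'd overrate the factors' downstream role and hunt for a target that needn't exist.

Fibroblasts lacking both factors can accumulate less dextran even when fed, and no detectable extra cholesterol from liposomes, probably through weaker pinocytosis. Their protection may be failed delivery. Labs disagree, and for macrophages it's only my suspicion.

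So uptake comes before more knockdowns. I'll run labelled oxidized LDL across doses and times, going higher in the knockout, then wash, measure label per milligram of protein, and confirm that it reaches lysosomes. I'll compare enlargement at doses giving equal loads, and resume the hunt only if the difference survives.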